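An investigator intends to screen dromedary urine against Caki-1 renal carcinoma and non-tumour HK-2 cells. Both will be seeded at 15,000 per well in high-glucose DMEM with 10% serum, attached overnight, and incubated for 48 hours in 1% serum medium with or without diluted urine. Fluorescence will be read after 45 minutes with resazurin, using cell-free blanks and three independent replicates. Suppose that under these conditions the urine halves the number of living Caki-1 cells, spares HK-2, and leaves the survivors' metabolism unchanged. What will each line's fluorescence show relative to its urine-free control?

Living cells reduce resazurin to fluorescent resorufin. After blank subtraction, the signal therefore depends on the number of living cells and the reducing activity of each. Since the survivors' metabolism is unchanged, fluorescence should follow cell number.

That proportionality would fail if the control wells used up much of the dye, because their signal would level off and the loss of cells would look smaller than it is. Here, 15,000 cells grown for two days in low serum should amount to roughly a few tens of thousands per well, and 45 minutes is a short incubation. At ordinary resazurin concentrations, most of the dye will remain, so the response should be close to linear. Background fluorescence from the medium or diluted urine is removed by the corresponding cell-free blanks.

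The two lines may grow and reduce the dye at different rates, but this cancels when each is divided by its own control. Likewise, treated and untreated wells share the same 1% serum medium. Halving the living Caki-1 cells thus halves the resorufin formed, while the spared HK-2 cells make as much as before.

Within replicate scatter, urine-treated Caki-1 will show about 50% of its control fluorescence, and urine-treated HK-2 will show about 100% of its control fluorescence.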